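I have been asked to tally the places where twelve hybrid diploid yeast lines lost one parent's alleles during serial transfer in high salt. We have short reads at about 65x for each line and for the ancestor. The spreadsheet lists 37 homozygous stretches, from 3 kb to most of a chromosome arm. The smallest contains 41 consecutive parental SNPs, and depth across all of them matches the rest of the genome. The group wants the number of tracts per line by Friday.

Even the smallest stretch rests on 41 markers. I would worry about runs of fewer than ten SNPs, especially two or three, because neighboring sites share reads and can be miscalled together in a diploid despite good coverage. Those would stay out of my tally until spores or Sanger reads confirmed them. Nothing on this sheet comes near that range, and the even depth argues against deletions. I will count all 37 as they stand, which averages about 3.1 tracts per line, and send the breakdown for each line.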